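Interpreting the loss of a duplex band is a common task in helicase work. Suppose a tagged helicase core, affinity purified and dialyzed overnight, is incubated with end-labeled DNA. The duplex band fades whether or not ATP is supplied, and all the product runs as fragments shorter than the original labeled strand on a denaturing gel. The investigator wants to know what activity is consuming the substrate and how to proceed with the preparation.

Activity without added ATP calls for further dialysis when the product is an intact released strand. The tagged core of Wildcat Gp80 behaves that way in vitro and comes to require ATP when dialyzed for longer. Here, however, the product is shortened DNA. Neither fueled unwinding nor passive melting cuts a strand, so the ordinary interpretation applies: suspect a nuclease and find out where it comes from.

1. Incubate the substrate in reaction buffer alone and with the protein's storage buffer. Cleavage in either tube points to the reagents, which should be replaced.
2. Run a time course with the protein on a denaturing gel, beside untreated strand and size markers. Progressive shortening suggests an exonuclease, while discrete internal cuts suggest an endonuclease. Remember that only fragments retaining the label are visible.
3. Repeat the reaction with EDTA in excess over magnesium. Many nucleases need a divalent metal, so loss of cleavage helps characterize the activity, although it does not identify the enzyme responsible.
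4. Carry cells containing the empty vector through the same purification. Cleavage by this mock preparation shows that a host nuclease survives the procedure. A clean mock is less informative, since a contaminant may travel by binding to the helicase.
5. Purify the core further by ion exchange or gel filtration. Examine the fractions by SDS-PAGE and assay each for cleavage. Activity that separates from the core is a contaminant. Activity that follows it through different separations may belong to the protein itself.

If the nuclease separates, pool the core fractions that leave DNA intact and use them for the usual unwinding assay, with and without ATP. If it stays with the core, investigate it as a possible intrinsic activity. In either case, record the original loss of duplex as cleavage and begin with the nuclease controls.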